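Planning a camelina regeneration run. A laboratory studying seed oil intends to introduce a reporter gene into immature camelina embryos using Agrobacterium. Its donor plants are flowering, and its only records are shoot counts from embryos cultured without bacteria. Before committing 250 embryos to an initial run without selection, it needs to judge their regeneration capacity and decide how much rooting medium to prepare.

The usual approach treats bacteria-free yield as a ceiling and subtracts an allowance for infection. Here that correction can point the wrong way. Inoculation alone has little effect, but after pricking it can raise yield to between two and three times that of pricked embryos, or roughly five times that of untreated ones. The pilot must therefore combine wounding with real inoculation.

1. Excise mid-walking-stick embryos (1.2–1.6 mm, 12–14 days after pollination) and pre-culture for three days.
2. Allocate at least three dishes of 20 to each of four treatments: untreated, pricked, inoculated, and both. Give the combination priority if embryos are scarce. Add a pricked, mock-inoculated group to distinguish bacteria from media and handling.
3. Immediately before inoculation, prick the hypocotyl three to five times with a 0.3 mm needle.
4. Immerse in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone. Apply a 450 mbar vacuum for three minutes, release slowly, wait twelve minutes, and blot.
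5. Co-cultivate in darkness at 21°C for 48 hours.
6. Allow four weeks for shoot initiation, two for elongation, and four for rooting. Give all groups 150 mg/L Timentin and no hygromycin.
7. Compare adventitious shoots per starting embryo, with dishes as replicates. Ask whether inoculation adds more in pricked embryos than in unpricked ones.

Multiply the combined treatment's yield by the planned embryo number. A provisional three shoots each means preparing for 750 here, but recount during elongation before pouring rooting medium.

The stimulation rests on limited evidence, and its cause is unsettled. Measure it again for any other genotype, strain, explant or species, where inoculation may lower yield. Do not carry the multiplier into hygromycin selection. Estimate transgenic yield separately and screen every plant by PCR, since most regenerants may be negative.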